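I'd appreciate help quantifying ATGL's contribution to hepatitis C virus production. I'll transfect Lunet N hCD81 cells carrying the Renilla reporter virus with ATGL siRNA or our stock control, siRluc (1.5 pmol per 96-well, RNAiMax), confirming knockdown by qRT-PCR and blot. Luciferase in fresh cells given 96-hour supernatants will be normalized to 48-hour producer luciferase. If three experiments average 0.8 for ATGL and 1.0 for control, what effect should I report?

Your normalization relies on the control siRNA leaving the virus alone. By its name, siRluc targets Renilla luciferase, which makes it a convenient negative control in cells with no such sequence. Your virus carries Renilla within its RNA genome, however, so cleavage there destroys the RNA that is translated, replicated and packaged. At roughly 10 to 15 nM, assuming usual well volumes, a matching siRNA should suppress it substantially, quite possibly severalfold.

Dividing by producer luciferase won't reliably cancel this. The denominator measures reporter protein at 48 hours, while the numerator reflects infectious particles accumulated up to 96 hours. Silencing develops over that interval, and particle output needn't scale with luciferase. The control ratio could shift either way by much more than 20%, and setting it to 1.0 hides the problem.

The ATGL siRNA could also have off-target effects, which your qRT-PCR and blot wouldn't exclude. These could account for a change this small, but they are only a possibility, whereas silencing by your control is expected.

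I wouldn't report a 20% reduction, or any ATGL effect, from this comparison. The 0.8 is relative to a control that is itself antiviral, so the true effect could be larger, absent or reversed. Align siRluc against your reporter sequence and compare raw producer counts with mock-transfected wells, where I expect siRluc to read much lower. Unless the target site proves absent, use a non-targeting siRNA with no match to virus or host, add a second ATGL siRNA or a rescue, and keep siRluc as a positive control for silencing.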